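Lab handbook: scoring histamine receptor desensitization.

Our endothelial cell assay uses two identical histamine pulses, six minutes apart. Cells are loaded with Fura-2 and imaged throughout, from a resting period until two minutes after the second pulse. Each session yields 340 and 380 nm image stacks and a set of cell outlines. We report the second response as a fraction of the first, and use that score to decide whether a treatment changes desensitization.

1. Collect about 50 resting frames and leave the illumination unchanged. Fura-2 can fade unevenly at its two excitation wavelengths, making the ratio wander from its starting level. With a fixed baseline, a downward trend shrinks the small, late second peak and mimics desensitization. An upward trend conceals it.

2. Register the stacks, remove background and form ratios. Average across the monolayer, because single cells give noisy trend estimates.

3. Fit D(t) = a·exp(−bt) to this average **before the first pulse only**, letting b take either sign. Never include the gap between pulses or the closing frames. Calcium is often still high there, and the fit would treat it as drift. Repeat recordings whose resting period is very short or spontaneously active, since they extrapolate poorly.

4. Extend D through the session and convert every cell's ratio R to Rc(t) = R(t)·D(0)/D(t). This undoes a multiplicative change while keeping ratio units. Omit it only when the predicted drift is insignificant against the smallest second response.

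5. Now set each cell's zero. Take the mean of its corrected resting values, excluding points outside two standard deviations so that stray readings do not bias it, and subtract it.

6. Measure both peaks and calculate the score A2/A1. Fit each decline with A·exp[−(t − tp)/τ], where tp is the peak time, giving a rate constant of 1/τ and an initial recovery rate of A/τ. Review the residuals and flag cells that have not recovered before the second pulse, because leftover calcium adds to A2. An offset can represent a plateau, but it is no substitute for step 4.

7. Test the extrapolation. Resting segments should have no slope, and nonresponding cells should stay at zero through both pulses. Treat long τ values from dim cells cautiously, as they may reflect noise.

8. Recalculate amplitudes, decay times and scores across the uncertainty range of b. A treatment effect that disappears within that range is not established.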